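Oxidants may leave bacteria with less β-galactosidase activity than their gene expression would predict. This matters when that enzyme is used to report gene activation by oxidants. Induction can be underestimated, probably because the agents being tested also harm the enzyme or its synthesis.

Screens against dormant malaria parasites have a related weakness. A kill registers only after the parasite disappears from its liver cell, and high drug doses can leave counts misleadingly high, possibly by poisoning the cell's disposal machinery. In each assay, the treatment seems to obstruct the reporting of its own effect.

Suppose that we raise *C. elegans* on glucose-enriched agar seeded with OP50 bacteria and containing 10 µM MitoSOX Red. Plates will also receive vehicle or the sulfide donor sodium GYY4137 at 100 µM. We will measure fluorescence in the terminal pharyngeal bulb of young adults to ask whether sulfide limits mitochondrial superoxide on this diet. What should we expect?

The indicator will be exposed to the test substance before either enters a worm. MitoSOX must stay functional, just as the enzyme and the disposal machinery must. If the donor compromises it, we will underestimate superoxide and credit sulfide with protection it may not provide.

Expect treated worms to be very faint, since 100 µM sodium GYY4137 can quench 10 µM MitoSOX on ordinary plates. This rests on limited observation, and the chemistry is unknown. Check it on the glucose agar without worms, and in buffer with a superoxide source. Then pilot separate treatment and staining: grow worms without dye, wash three times in M9, stain on donor-free plates, and clear gut dye for an hour before imaging.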